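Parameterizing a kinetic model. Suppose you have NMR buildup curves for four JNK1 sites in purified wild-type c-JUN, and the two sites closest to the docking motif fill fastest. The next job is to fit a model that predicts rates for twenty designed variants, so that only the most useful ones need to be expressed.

Wild-type curves confound each site's sequence with its distance, so a distance-only model can fit well and predict badly.

1. Allow site-specific rates, because local sequence outweighs distance downstream of c-JUN's docking motif. Treat upstream sites separately, as they are strongly suppressed.
2. Collect matched time courses on wild type and a variant with the fast and slow segments exchanged, all sites downstream. This check matters because results vary between labs.
3. If order tracks sequence, model and move whole segments. If it tracks position, model and adjust spacing. If it tracks both partly, vary both.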